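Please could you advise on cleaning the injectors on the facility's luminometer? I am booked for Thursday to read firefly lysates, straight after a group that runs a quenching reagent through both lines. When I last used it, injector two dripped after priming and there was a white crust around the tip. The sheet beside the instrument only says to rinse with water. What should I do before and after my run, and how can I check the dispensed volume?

Water alone may not clear quencher, which can cling to tubing and suppress firefly signal, so I'd add an ethanol wash. The crust is probably dried reagent, and it or trapped air could explain the drip. Check with the facility manager that the lines tolerate ethanol, and allow 45 minutes.

1. Soften the crust with a lint-free swab and warm water. Don't poke anything into the tip.
2. Flush both lines with deionised water, fill with 70% ethanol and soak for 30 minutes. Rinse with at least three priming cycles of water.
3. Prime until bubble-free, then dispense ten 100 µl shots of water into a preweighed plate and reweigh promptly. Expect 1.00 g, within about 5%. Test each injector separately, using your assay volume if it differs.
4. Empty the lines and prime with firefly reagent, preferably using injector one.
5. Compare a control lysate with injected and hand-pipetted reagent, using the same timing. If the volume is right but the injected signal is lower, wash again.
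6. Afterwards, recover unused reagent, flush with water, ethanol and water again, and leave the lines as the facility prefers.

If injector two still drips, report it, as a fitting or valve may need attention. You only need one injector for firefly, and a glow reagent added by hand avoids them altogether.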